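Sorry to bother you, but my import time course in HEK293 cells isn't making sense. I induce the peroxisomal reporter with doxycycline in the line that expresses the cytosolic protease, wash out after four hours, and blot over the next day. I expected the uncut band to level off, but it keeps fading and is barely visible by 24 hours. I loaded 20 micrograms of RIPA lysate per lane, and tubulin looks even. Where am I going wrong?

You are most likely seeing dilution by growth. HEK293 cells double about once a day, so even a fully protected reporter becomes a shrinking share of each 20 micrograms, while tubulin stays even. Seed identical wells, lyse each in the same volume and load equal volumes. You can check your existing blot now by multiplying each band's intensity by that sample's total protein yield.

Growth only explains about a twofold drop, though. If the corrected signal still falls, the cytosolic pool may be getting cleaved slowly, leaving a small imported pool as the true plateau. Run a reporter without its targeting signal alongside. Once its uncut band has gone, whatever remains of yours is a minimum estimate of import. If that takes many hours, you need more protease.

Loss after import is likelier if fading continues after that control has cleared. Try 100 nM bafilomycin A1 from 8 to 16 hours. Rescue points to pexophagy, while no rescue suggests that the reporter may be unstable or still being cut. Peroxisomes import folded proteins with bound partners, so protease might ride in on the reporter. To check, image the fragment severed from the targeting signal. If it stays punctate as the uncut band disappears, cleavage probably followed import, and you should score import by that fragment's location.

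Next time, sample at 0, 2, 4, 8, 12 and 24 hours and quantify both bands. Leftover mRNA keeps making reporter for several hours after washout, so don't treat time zero as the peak. If turnover persists, compare import at the earliest time the control is fully cut.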